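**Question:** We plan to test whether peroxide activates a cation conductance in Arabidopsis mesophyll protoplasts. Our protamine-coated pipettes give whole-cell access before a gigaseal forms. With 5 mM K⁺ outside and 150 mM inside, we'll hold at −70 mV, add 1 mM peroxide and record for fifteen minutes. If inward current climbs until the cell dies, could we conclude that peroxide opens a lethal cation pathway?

**Best answer:** Your cells would get two sustained treatments, the one you add and the condition you keep them in while watching. Whenever a preparation deteriorates under its supposed resting condition, that decline gets credited to whatever was added along the way.

Here the resting condition is −70 mV. It sounds gentle, being near the K⁺ equilibrium potential, but in these protoplasts, when break-in precedes a gigaseal, negative holding alone often produces an inward current that grows until the cell is lost. You could therefore get your whole predicted result without any peroxide. The mechanism is unknown, and the observation comes from one laboratory, though under conditions like yours.

Set the command to 0 mV before touching the cell. Wait for the holding current to decline and level off, usually within ten minutes, then check input resistance and access with small steps, since even a bad seal passes little current near zero. Sample inward current with brief negative pulses, which are tolerated, and return to 0 mV for 20–30 seconds between them. K⁺ channels stay open at this hold, so switch off ordinary leak subtraction. Add peroxide only once the baseline is steady, and compare with vehicle-treated cells pulsed on the same schedule.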